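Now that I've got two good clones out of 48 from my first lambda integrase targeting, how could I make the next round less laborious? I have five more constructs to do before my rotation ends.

The biggest saving is to make selection specific for correct integration. If your pad has a promoter next to its att site, put a promoterless resistance marker in the donor so that few random integrants survive. If that means rebuilding the pad, skip it during a rotation and streamline the screen:

- Transfect all five constructs in parallel, and test each pool by junction PCR before cloning, so you only pick from those that worked.
- If integration switches a fluorescent marker on or off, sort single cells on that change.
- Grow clones in 96-well plates, duplicate them, and screen crude lysates for one junction, using a good clone as the positive control where the junction is shared.
- Expand only the hits, then check the second junction, copy number and backbone. Freeze two or three per construct.

At your current rate, 96 clones per construct should give about four good ones, though that's a rough estimate. Pooling lysates by column cuts the first screen to 12 PCRs per plate.

Look at why the other 46 failed, too. No cargo suggests weak selection, cargo without junctions suggests random integration (try less donor), and a single junction suggests retained backbone or a rearrangement. If you use IntC3 at an attP pad and your donor has both attB and attL, the whole plasmid may have entered through attL, so check the rejects for those junctions and omit attL if you need entry through attB.

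Finally, ask whether you need clones at all. A well-enriched pool often answers the question and saves about three weeks.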